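An iron assay is meant to show the yield of magnetic particles released from bacteria. I read that unbroken cells follow the magnet too, and can persist through washing. A poor extraction can therefore look the most productive, probably because the iron in those cells gets counted.

My other reading was on mycobacteria in drinking water. Colonies that grow after a disinfectant step are presumed to be mycobacteria, yet from stagnant taps most may be other survivors. In both cases, I see an incomplete separation whose whole output is credited to the target.

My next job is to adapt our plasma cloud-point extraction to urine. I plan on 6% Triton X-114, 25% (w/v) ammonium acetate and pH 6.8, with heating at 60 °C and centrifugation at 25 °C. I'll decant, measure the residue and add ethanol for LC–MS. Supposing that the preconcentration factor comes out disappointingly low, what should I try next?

I would be tempted to cut the surfactant. But I too am trusting one separation to leave only what I want, and anything that escapes it will enlarge my total. Decanting is my magnet or disinfectant, and leftover aqueous liquid would be my whole cells or stray colonies. It would raise the volume and lower the factor, so I might abandon a good recipe.

In plasma, 20–30% ammonium acetate puts the surfactant between two aqueous layers, and the lower one survives decanting. For urine that is only a suspicion, since layer order may change with the matrix. I'll therefore spin a pilot tube, count the layers and find the viscous one. If there are three, I'll decant the top and slowly take out the bottom by microsyringe. A second spin should show no further aqueous liquid. Then I'll measure the surfactant phase, recalculate the factor, and dilute.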